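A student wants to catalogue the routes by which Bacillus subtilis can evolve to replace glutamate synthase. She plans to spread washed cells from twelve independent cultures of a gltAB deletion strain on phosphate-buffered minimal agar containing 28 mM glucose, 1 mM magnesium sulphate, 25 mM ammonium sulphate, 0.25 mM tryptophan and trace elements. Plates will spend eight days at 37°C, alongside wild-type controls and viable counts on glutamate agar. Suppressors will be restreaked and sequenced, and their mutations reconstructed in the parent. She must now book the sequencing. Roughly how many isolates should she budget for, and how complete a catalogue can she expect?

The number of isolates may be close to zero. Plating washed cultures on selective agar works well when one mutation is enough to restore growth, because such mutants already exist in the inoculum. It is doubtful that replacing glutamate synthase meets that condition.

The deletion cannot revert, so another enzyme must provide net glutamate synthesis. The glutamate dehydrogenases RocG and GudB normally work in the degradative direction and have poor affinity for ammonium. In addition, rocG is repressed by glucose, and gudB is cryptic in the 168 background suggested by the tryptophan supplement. Aspartase could aminate fumarate and feed transamination, but it too would be working against its usual direction. Since all these candidates are poor at capturing ammonium, it is worth asking whether the number of mutations needed depends on the recipe. A single change that gives too little flux at 50 mM ammonium might support a colony at several times that level. Wild-type growth cannot settle this, because it uses the efficient, ATP-driven pathway that the mutant has lost.

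Whether extra substrate will be enough is uncertain, but finding out costs only a few more plates. She should spread each culture on the planned agar and on a series reaching about five times its ammonium, checking that the wild type tolerates each level. Sequencing should wait for restreaked colonies, as the original plates may yield none. If the series is productive, two isolates per culture plus the parent makes about 25 genomes. Both the routes recovered and any failures should be reported as specific to those ammonium concentrations.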